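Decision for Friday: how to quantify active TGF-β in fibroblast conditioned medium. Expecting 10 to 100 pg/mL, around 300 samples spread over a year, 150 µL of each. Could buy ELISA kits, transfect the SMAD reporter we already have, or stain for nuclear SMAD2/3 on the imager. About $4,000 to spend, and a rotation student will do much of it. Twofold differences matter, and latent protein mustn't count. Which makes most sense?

Use your SMAD reporter, provided it drives luciferase, but make a stable line. It measures active TGF-β directly and spares the student transfection variability. A good CAGA reporter can detect 10 pg/mL, whereas many ELISAs struggle there, and the eight or more kits needed for duplicates could exhaust your budget. Nuclear staining is less dependable for twofold differences.

- Freeze one large batch of cells to cover the year.
- Seed about 20,000 cells per well in white 96-well plates, serum-starve, then add 50 µL sample in duplicate for 16 to 20 hours.
- Include twofold standards from 2 to 250 pg/mL in matching medium, plus a pooled control, on every plate.
- Confirm specificity on pooled samples with the neutralising antibody 1D11, since activins also trigger the reporter.
- Collect in serum-free medium with 0.1% BSA, use low-binding tubes and thaw only once. Acid, heat and repeated freezing activate latent protein.

Before Friday, try a transient transfection to see whether 0, 10 and 20 pg/mL separate cleanly, with 1 ng/mL as a positive control. If only the high dose responds, retest in a stable pool before rejecting the reporter, since transient assays can understate sensitivity. Integration may help little here, as the receptors are endogenous, so also request the established MFB-F11 or mink lung PAI-1 luciferase cells, which would save you about two months of line building. A high-sensitivity free active TGF-β1 ELISA, run without acid activation, is better if you need that isoform specifically.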